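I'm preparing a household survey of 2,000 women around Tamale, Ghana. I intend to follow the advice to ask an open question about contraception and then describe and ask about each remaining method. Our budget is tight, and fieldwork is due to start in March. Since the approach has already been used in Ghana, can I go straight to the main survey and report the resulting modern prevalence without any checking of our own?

Run a local pilot first. Results differ between labs, and some find no modern gain at all. At selected sites in Ghana, DRC, Kenya and Nigeria, the prompts usually add a few percentage points to women's reported modern use, and implant and injectable reports can about double. That doesn't establish the gain around Tamale, or whether the extra reports would be accurate.

Open each pilot interview with, "Between now and the last one month, did you or your partner do anything or try in any way to delay or avoid getting pregnant?" Then describe in detail and ask about each method she hasn't mentioned, even if she said she uses nothing. Budget for longer interviews, and keep her volunteered answers apart from her prompted ones.

Next, ask permission to consult clinic records for women reporting implants or injectables. Work out the share confirmed among those who volunteered the method, and use it as the benchmark for those who reported it only when prompted. Comparable shares point to real use of those two methods that the open question missed. A far lower share among the prompt-only group suggests overreporting, though secret use may be harder to trace.

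Then sort the women into modern-only, traditional-only, both and neither, before and after prompting. Put withdrawal and periodic abstinence under traditional, and lactational amenorrhea and standard days under modern. Tabulate once by most effective method and once with every method counted. The first rule treats women using both types as modern only, so it favors modern gains, and the second can erase or reverse that lead.

If the pilot shows little modern gain and modern prevalence is all you need, save your money and use the open question. If it shows a gain that survives the record check, prompt for every method in March and publish the two estimates side by side, without calling the prompted one the truth.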